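A crystal screen crowded with signals can look like a rich haul of drug leads. The software, though, simply flags wherever one protein crystal differs from the average, and floppy loops differ even with nothing bound. Any large search that equates difference with discovery can collect more everyday variation than real finds.

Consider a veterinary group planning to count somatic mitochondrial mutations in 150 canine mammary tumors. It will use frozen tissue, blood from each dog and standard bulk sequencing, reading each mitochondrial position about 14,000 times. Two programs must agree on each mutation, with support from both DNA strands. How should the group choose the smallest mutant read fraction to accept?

This search also flags departures among mostly unchanged things, where a little error goes a long way. Positions prone to misreading would be its floppy loops, making the tumors seem more mutated than they are. More reads only measure a consistent error more precisely.

In human tumors, artifacts can pass these same safeguards at fractions of 1–5%, betrayed by surplus T-to-G changes. Their cause is unknown, so there is no equivalent of stiffening the loops, and in dogs they are only a suspicion.

To check, the group should take calls above 5% in tumor and below 1% in blood, and chart their mix of base changes. It should repeat this at 1–2%, 2–3% and 3–5%, watching for T-to-G or any other change that swells toward the bottom. The cutoff stays at 5% unless each added band resembles the upper set.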